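Finding unusually long sugar stubs on peptides after overnight chondroitinase digestion, you might credit the cells with unusual chemistry. But nucleic acids purify along with the sugars and inhibit the trimming enzyme, so a search for normal stubs misses much of what is there. Whatever a sample contains can act on the reagents meant to reveal it.

**Exercise**

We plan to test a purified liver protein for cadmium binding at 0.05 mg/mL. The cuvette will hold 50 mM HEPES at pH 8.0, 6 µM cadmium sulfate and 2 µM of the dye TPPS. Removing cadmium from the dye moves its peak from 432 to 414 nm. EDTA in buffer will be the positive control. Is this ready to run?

**Solution**

The reagent meets something in the test that it never meets in the control, so it could fail in the test alone. As nucleic acid acts on the enzyme, protein acts on the dye. It binds metal-free TPPS and shifts its absorbance toward that of the cadmium complex. A real binder may therefore give no 414 nm peak and be rejected.

Nucleic acid can be digested away, but our protein has to stay. Instead, suppress its interaction with the dye by adding 0.1% SDS once the 432 nm band has formed. Confirm that EDTA produces the 414 nm peak with the protein present. Then test the protein without EDTA, looking for a gain at 414 nm and a loss at 432 nm against a protein-free blank.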